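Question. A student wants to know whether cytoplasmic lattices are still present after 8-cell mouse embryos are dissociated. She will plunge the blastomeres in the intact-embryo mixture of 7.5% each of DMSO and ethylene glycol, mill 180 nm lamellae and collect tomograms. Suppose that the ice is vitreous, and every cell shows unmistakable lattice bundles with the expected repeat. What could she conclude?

Model answer. A dose chosen for a large specimen is being applied to a small one, and good ice cannot show whether it is excessive. These cells receive about three times what they need, which reduces protein contrast and could hinder alignment for a high-resolution average.

For that loss to mislead her, however, the conclusion would have to depend on fine detail or on failing to see something. Hers rests on structures that are plainly visible. Weak contrast can hide a filament, but cannot create bundles with the correct repeat. She can conclude that lattices are present in the dissociated cells at the time of freezing, and her preparation needs no change.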